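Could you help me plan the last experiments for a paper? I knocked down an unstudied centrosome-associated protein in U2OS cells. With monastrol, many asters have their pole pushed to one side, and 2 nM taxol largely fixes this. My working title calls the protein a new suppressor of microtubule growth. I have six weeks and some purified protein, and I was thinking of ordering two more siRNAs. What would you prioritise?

Hold the title, because your protein could be doing the opposite. Cells that lose an assembly-promoting factor can also make skewed asters that respond to taxol. Extra siRNAs would strengthen specificity while leaving that question open.

Start with regrowth. Put control and knockdown cells on ice for an hour, then fix at time zero and at intervals after adding warm medium. Measure prometaphase spindle volumes. If knockdown cells recover more slowly from a similar starting point, your protein probably helps assembly.

Meanwhile, try 1 µM protein with 1 mM GTP and 2.5–5 µM tubulin at 37 °C, under conditions where buffer and BSA controls stay flat at 340 nm. Confirm any rise by finding filaments under the microscope. Repeat with enough tubulin for controls to assemble, so that inhibition could show, and test whether the protein protects polymer from cold.

Let agreement between cells and biochemistry choose your title. This reversal is thinly documented and other groups' experience is mixed, so check your U2OS cells with mitotic EB3 tracking before mentioning growth speed.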